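Mapping promoter nucleosomes in plants

Anyone blotting with an antibody to a phosphorylation motif might expect only exact matches to matter. In fact, the antibody also sees incomplete matches, so counting exact ones misses real contributors to the band. Whenever the ideal specimen becomes the definition, imperfect but genuine examples are overlooked.

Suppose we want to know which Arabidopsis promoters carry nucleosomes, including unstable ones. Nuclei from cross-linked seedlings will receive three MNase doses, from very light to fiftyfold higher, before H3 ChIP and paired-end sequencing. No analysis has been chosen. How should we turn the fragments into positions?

Defining a nucleosome by full-length DNA would be like demanding the exact motif. In flies and yeast, fragile particles are cut internally even by light digestion, so their promoters look bare in nucleosome-sized and all-size profiles alike. In plants, treat this as a suspicion to test.

1. Preserve short fragments, and split libraries just below the mononucleosome peak, near 140 bp.
2. Normalize each size class in each digest to its own total.
3. Call ordinary nucleosomes from pooled 140–200 bp fragments, and fragile candidates from the lightest digest's short fragments.
4. Inspect promoter troughs. If fragile particles are present, a short-fragment peak should sit inside the trough and fade with heavier digestion.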